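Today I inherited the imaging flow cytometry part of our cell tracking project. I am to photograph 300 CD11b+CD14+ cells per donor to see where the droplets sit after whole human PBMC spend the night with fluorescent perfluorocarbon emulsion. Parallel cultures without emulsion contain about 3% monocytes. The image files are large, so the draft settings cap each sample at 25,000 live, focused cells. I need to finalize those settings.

I cannot carry that 3% over to labeled samples. Their detectable monocyte share may be ten to twenty times smaller with viability unchanged, so the cap might leave me fewer than 100 useful images. I will allow 300 / (0.03 × 0.05) = 200,000 live, focused cells, stain extra for handling losses, and stop at 300 monocytes. Since 0.05 is only a tentative estimate, I will check frequencies and absolute yields against unlabeled partners from several donors. If monocytes remain on the plastic, my pictures may misrepresent uptake in the whole population.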